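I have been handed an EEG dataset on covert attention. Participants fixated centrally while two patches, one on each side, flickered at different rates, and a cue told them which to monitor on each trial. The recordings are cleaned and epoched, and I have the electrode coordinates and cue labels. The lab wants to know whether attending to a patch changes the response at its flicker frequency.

My first thought is to use the electrodes where each response is strongest, opposite its patch. Choosing them from pooled conditions would avoid circularity, but I would still be assuming that attention scales a fixed scalp pattern. The effect can lie on the same side as the patch, where that selection would miss it. The evidence for this is limited, and contralateral gain also occurs. With no independent data locating our effect, I need to search the whole scalp.

1. I will drop the first 0.5 seconds of flicker, detrend segments holding whole cycles of both frequencies, and Fourier transform them.

2. From each condition's single-trial complex coefficients F at each tag, I will compute evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|, at every electrode.

3. Each participant gets an attended minus unattended map for each patch and measure.

4. I will define neighbours from our montage, roughly seven per electrode for 128 channels, making sure they link across the midline.

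5. The crucial step is a cluster-based permutation test over all electrodes. I will threshold paired t-values at p < .05 and sum adjacent values of the same sign. Then I will randomly flip the signs of participants' whole maps at least 1,000 times, saving the largest absolute sum each time. Observed clusters must exceed that distribution's 95th percentile in absolute value, with further correction for multiple tags and measures.

6. To compare measures, I will average within clusters, convert power to amplitude, and calculate (attended − unattended)/(attended + unattended). Defining each person's electrodes from everyone else prevents inflation.

Finally, I will plot both conditions beside their difference, which should resemble the response under pure gain. For alpha-band tags, I need the effect to peak narrowly against neighbouring frequency bins, because spontaneous alpha is stronger ipsilateral to the attended side. I won't infer exact boundaries or cortical sources from clusters.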